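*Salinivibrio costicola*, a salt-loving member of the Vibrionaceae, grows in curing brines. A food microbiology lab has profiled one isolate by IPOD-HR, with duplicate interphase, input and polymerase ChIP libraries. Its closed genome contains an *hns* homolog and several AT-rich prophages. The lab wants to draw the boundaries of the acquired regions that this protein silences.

The family is the clue, because in *Vibrio cholerae* AT-rich H-NS regions often give sustained negative signal, while positive domains tend to be GC-richer and metabolic.

To see what follows, write the score schematically as S = R − P, where R is standardized log interphase recovery over input and P is the polymerase correction.

First, bound protein can push R either way, possibly by changing where complexes partition. No positive threshold captures both outcomes, so search S and −S separately. For each, smooth at 256 and 512 bp, and set T to the finer track's 90th percentile. Start domains where the coarser track's median exceeds T over at least 1,024 bp, and end them when it fails or the signal crosses zero.

Second, a large P can make S negative by itself. True depletion therefore requires negative R.

Third, R is meaningful only with sufficient uniquely mapped input, so mask ambiguous prophage repeats. Require concordant duplicates and little polymerase.

Finally, sign does not identify a protein. Test both unfiltered classes for AT and prophage enrichment by length-preserving permutation, then confirm the provisional H-NS assignment by ChIP or deletion.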